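In a bead sandwich assay that uses human mannan-binding lectin for both capture and detection, carboxylated (TEMPO-oxidized) yeast mannan gives less signal than native mannan, and the gap depends on the buffer. Raising calcium chloride from 5 mM to 30 or 100 mM increases the oxidized mannan's signal and leaves the native signal unchanged. The gap narrows but does not close. The evidence is limited, so count on the direction and not the size. The usual comparison in a single buffer misses this dependence.

The cause is unsettled. The carboxylates may interact with calcium in a way that hinders recognition, or the added salt may simply screen charge or alter the polymer's shape. The gap that remains at high calcium is also unexplained.

Do not assume that high calcium reveals the true binding. At 5 mM, which already exceeds plasma calcium, the loss grows with the degree of oxidation, and native mannan displaces heavily oxidized, dye-labelled mannan from the lectin. Treat the loss as weaker binding in that buffer. Choosing the buffer with the smallest gap could hide a loss that matters in your application.

Whenever you compare a calcium-dependent lectin's binding to a neutral polysaccharide and its carboxylated derivative, check for buffer dependence:

1. Run both polymers in your working buffer and at higher calcium. A workable series is 5, 30 and 100 mM calcium chloride in Tris-buffered saline with 0.1% Tween-20. Keep each level throughout capture, washing and detection, with its own blanks.
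2. Titrate both polymers to below saturation, since a saturated native signal could hide a change. Dilutions from 100 to 0.78 ng/mL are a workable start; go lower if the signal stays at its ceiling.
3. If the gap changes, add a sodium chloride control at matched ionic strength: 75 mM extra in the 5 mM calcium buffer matches the 30 mM buffer. Equal recovery points to a general salt effect.

The calcium effect is established for this one lectin and mannan pair, and for sandwich signal, which does not measure affinity directly. Capture with porcine surfactant protein D loses less signal on oxidation, so lectins are not interchangeable. The gap at physiological calcium, and calcium's effect with other lectins or acidic polysaccharides, remain open and need checking.

If the gap holds steady across the series, keep your buffer. If it changes, report the whole series, call the difference buffer-dependent, and base your conclusion on the calcium level relevant to your question. Either way, measure at physiological calcium for a physiological question.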